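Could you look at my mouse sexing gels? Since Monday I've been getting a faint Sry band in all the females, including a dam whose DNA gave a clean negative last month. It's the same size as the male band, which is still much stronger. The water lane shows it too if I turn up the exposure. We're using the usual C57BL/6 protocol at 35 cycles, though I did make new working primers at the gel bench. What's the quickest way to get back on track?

From your description, the new working primers have most likely picked up Sry PCR product at the gel bench. A male-sized band in the water means contamination, and your previously negative dam backs that up.

1. Discard the working primers and the water or TE used to dilute them, plus any open reagent aliquots.
2. Clean a separate setup area and racks with fresh 10% bleach, leave ten minutes, then rinse. Ethanol won't destroy DNA.
3. Remake the primers there with filter tips and pipettes that have never handled PCR product.
4. Run three water blanks, the dam and a known male under your usual conditions, adding the male last. Image at the high exposure.

If the blanks and dam are negative and the male works, carry on. If the blanks still show a band, suspect the primer stocks, especially if you opened them at the gel bench. I'd order replacements today, as they're cheap. If only the dam is positive, her DNA tube is probably contaminated, so re-extract it and any others affected.

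Don't cut cycles to hide the band. Strong male calls since Monday are probably right, but repeat anything ambiguous or important, and keep opened PCR tubes away from the setup area.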